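# Some protein condensates resist salt and glycerol but dissolve in arginine, more readily when fresh

When a purified protein condenses, for example after you cleave its solubility tag, the usual response is to add salt or glycerol or to dilute, expecting this to work as well tomorrow as today. But condensates of the yeast P-body proteins Edc3 and Pat1 resist both NaCl and glycerol, though this rests on an additive screen and may not hold at every dose. Arginine disrupts them, and it is more potent one hour after condensation than at 24 hours.

Salt and glycerol are still right for some proteins. Condensates of yeast Dhh1 give way to either, as well as to arginine, which again works better early. At pH 7, 300 mM potassium acetate prevents Dcp2, Lsm1-7 and Xrn1 condensates from forming. Acidic pH promotes condensation, however, and Xrn1 condenses in that same salt at pH 5.8. These behaviors hold for purified yeast proteins in vitro, and whether they extend to unrelated proteins or preparative concentrations isn't established.

Edc3, Pat1 and Dhh1 all condense at submicromolar concentrations at pH 7 in 300 mM potassium acetate, so a dilute sample is no guarantee of a soluble one. Whether dilution clears their existing condensates isn't established. RNA makes P-body protein condensates easier to dissolve with arginine, so consider including it if your experiment allows.

Screen arginine instead of relying on salt or glycerol, and titrate it, because the concentration needed varies by protein. Add it early, within about an hour of condensation, when it takes less than it does a day later. One hour is a useful target rather than a known deadline.

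Clearing visible condensates doesn't show that you have recovered soluble, active protein, so check on a small scale. Treat one-hour and 24-hour aliquots with buffer alone, NaCl, glycerol or an arginine series, keeping pH and protein concentration matched. Image them, spin them, run the supernatants on a gel and assay their activity. Include never-condensed protein with the same additives, so that assay inhibition isn't mistaken for failed recovery.

If salt or glycerol recovers active protein, use it. If only arginine does, choose the lowest effective concentration. You could then cleave the tag in arginine and keep it present through purification, or pellet the condensates and redissolve them in it. Neither procedure is established, so confirm cleavage, yield and activity before committing the batch. For Edc3, Pat1 and Dhh1, dissolve the condensates on the day they form.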